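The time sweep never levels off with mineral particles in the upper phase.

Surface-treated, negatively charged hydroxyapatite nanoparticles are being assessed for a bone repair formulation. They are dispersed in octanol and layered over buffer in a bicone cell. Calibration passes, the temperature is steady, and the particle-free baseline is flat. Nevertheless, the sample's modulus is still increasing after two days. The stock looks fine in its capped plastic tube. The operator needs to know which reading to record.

Suspect settling triggered by water uptake. Particles repelled by the interface can still aggregate in moist octanol and accumulate above it, adding torque. The stock offers little reassurance, because it has not touched buffer and plastic tubes may conceal settling.

Do not rely on presaturating the oil. Doing so introduces the suspected destabilizer earlier and may increase the artifact.

To diagnose the fault, hold dispersions for the whole run time in dry, partly wet and saturated octanol, alongside dry octanol over buffer. Copy the cell's material and oil depth H. Log turbidity and the fall in supernatant mass concentration, Δc. For particles of density ρ and diameter d, the deposit is N ≈ ΔcH/(0.6ρd) monolayers.

Where water increases the loss, load dried oil and accept only readings taken before appreciable deposition. Verify adsorption separately through pendant drop measurements against a blank at several pH values. Record probable sedimentation when unchanged tension coincides with haze and a missing plateau.

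This diagnosis is inferred from silica, so determine time limits specifically for hydroxyapatite.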